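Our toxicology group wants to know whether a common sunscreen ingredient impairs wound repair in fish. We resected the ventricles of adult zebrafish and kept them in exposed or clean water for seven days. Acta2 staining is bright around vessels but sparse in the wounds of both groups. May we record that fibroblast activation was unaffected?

No, because this stain could miss even complete suppression. Resection activates zebrafish cardiac fibroblasts to express postnb and fn1a/b without a detectable acta2 rise. Higher counts would not establish activation or "myofibroblast-like" cells either, since the extra Acta2+ cells under broad metalloproteinase inhibition lack a col1a2 reporter.

Label fibroblasts with a col1a2 or tcf21 reporter, excluding fli1a-positive endothelium. Compare their abundance and their postnb and fn1a/b expression across uninjured, clean-water and exposed hearts. Existing evidence does not cover your chemical, so also check what fraction of nonvascular Acta2+ cells carry the reporter.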